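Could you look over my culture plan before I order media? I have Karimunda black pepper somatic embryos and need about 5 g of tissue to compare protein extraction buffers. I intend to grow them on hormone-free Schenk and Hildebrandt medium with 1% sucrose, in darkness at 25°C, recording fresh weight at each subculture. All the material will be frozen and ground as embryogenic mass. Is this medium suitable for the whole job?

Yes, your medium suits the job from start to finish.

Sucrose causes trouble in black pepper when embryos are converted into plantlets for potting. Liquid conversion medium with 3% sucrose produces weak taproots, and about half of those plants are lost in hardening, whereas 3% glucose produces sturdy, branched roots and nearly all the plants live. Your tissue goes into the mortar as embryogenic mass, so it never has to form a taproot or survive in soil. All you need from it is multiplication, and 1% sucrose is the right sugar for that. The embryos barely multiply in 3% glucose.

Make up the hormone-free Schenk and Hildebrandt medium with 10 g of sucrose per litre and keep the cultures dark at 25°C. Divide the growing masses onto fresh medium on your normal schedule, weighing them as you proposed. When you reach 5 g, freeze and grind the tissue and share it among your buffers. Go ahead and order the medium and sucrose as planned.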